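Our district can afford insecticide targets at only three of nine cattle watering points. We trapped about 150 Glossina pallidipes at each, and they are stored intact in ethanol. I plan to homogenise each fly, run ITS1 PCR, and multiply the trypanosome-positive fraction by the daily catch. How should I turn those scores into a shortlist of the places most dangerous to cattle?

Swallowed trypanosome DNA reportedly stays detectable for up to eight days in a tsetse abdomen, but only 24 hours in the head. Whole-fly scores could therefore promote sites where flies simply fed on infected herds.

Extract only the head with proboscis, using a fresh blade per fly. This detects T. vivax, T. congolense and even T. brucei, plus Sodalis if wanted. Rank sites by head-positive fraction times flies per trap per day, with confidence intervals. Head positivity does not prove transmissibility, and the clearance times are preliminary, so compare some paired abdomens.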